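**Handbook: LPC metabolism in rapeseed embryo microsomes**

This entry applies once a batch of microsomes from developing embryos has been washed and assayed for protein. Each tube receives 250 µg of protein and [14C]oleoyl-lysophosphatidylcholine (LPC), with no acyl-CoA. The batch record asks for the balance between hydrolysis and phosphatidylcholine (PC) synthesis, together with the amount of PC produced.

A hurried assay with abundant LPC can make membranes that normally transacylate it appear mainly hydrolytic.

1. Determine native LPC per tube, E, by TLC followed by gas chromatography of methyl esters with an internal standard. Tissues may differ, so safflower's 14 nmol/mg is only a guide.
2. Choose a dose, A, at or slightly under E, to keep substrate near its native level. Improve weak signals with higher specific activity.
3. Follow the reaction for 15 minutes at 30 °C, including tubes at 0.5, 1, 2 and 5 times E. The dose effect is poorly documented, and its threshold is unknown.
4. Run plates halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry them, and run them fully in heptane/diethyl ether/acetic acid (70:30:1). This resolves polar and neutral products.
5. Combine PC and diacylglycerol counts as T, since new PC probably feeds diacylglycerol. Record T/(T + H) as the fraction transacylated, where H is free fatty acid counts.
6. Multiply stock specific activity by A/(A + E) to obtain S, and estimate PC as T/(2S). This allows for dilution by native LPC, assuming it behaves like the tracer.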